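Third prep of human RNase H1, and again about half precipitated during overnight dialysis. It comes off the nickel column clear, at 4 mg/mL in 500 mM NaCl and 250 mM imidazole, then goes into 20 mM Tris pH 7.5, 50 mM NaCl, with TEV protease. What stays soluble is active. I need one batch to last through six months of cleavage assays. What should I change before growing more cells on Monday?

Keep the salt up. The drop to 50 mM NaCl is the likeliest cause, since basic nucleic acid binding proteins often aggregate at low ionic strength. I'd dialyse at 4 °C into 20 mM Tris pH 7.5, 300 mM NaCl, 10% glycerol, 1 mM DTT and 0.5 mM EDTA. TEV cuts well enough in that overnight at about 1:30 by mass.

Concentration and leached nickel may contribute, so dilute the eluate to about 1 mg/mL in the same buffer and add EDTA to 1 mM straight away. Use fresh DTT, because human RNase H1 is sensitive to oxidation. Less likely, the protein needs its tag to stay soluble, particularly if you're removing a large partner such as MBP.

If you have any uncut eluate left, dialyse small samples against 50, 300 and 500 mM NaCl, with and without TEV, then spin and compare supernatants and pellets by SDS-PAGE. Otherwise, test a little of the next prep while the rest waits on ice in high salt. Precipitation only at low salt confirms the diagnosis. If it follows cleavage at every salt concentration, leave the tag on, which is usually fine for cleavage assays. Remove the EDTA before any reverse nickel step.

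You may not need to grow more cells than usual. One milligram is about 30 nmol, enough for over 100,000 reactions of 20 µL at 10 nM, so even your current soluble fraction could cover six months. Purity matters more, and a heparin column with a salt gradient helps remove TEV, bound nucleic acid and stray RNases.

For storage, spin out any aggregate, flash freeze single-use aliquots at 0.5 to 1 mg/mL in the new dialysis buffer, and keep them at −80 °C. Make working dilutions fresh with 0.1 mg/mL nuclease-free BSA to limit losses to plastic, and measure the initial rate of one thawed aliquot in the first week as your reference for later months.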